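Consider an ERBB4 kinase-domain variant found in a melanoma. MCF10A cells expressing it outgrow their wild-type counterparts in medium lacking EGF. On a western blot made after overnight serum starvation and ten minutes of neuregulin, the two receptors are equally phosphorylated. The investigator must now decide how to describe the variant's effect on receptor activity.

Repeat the blot under the conditions that revealed the growth advantage. An acute pulse can leave activating and wild-type receptors indistinguishable, so equal bands do not justify "not activating".

Withhold EGF for eight days while retaining 10% serum and other supplements, both with and without continuous neuregulin-1β at 50 ng/mL. Include the known activator S303F to show that the assay discriminates. A phospho/total ERBB4 ratio reproducibly above wild type's in the same medium indicates activation. The best duration is not established, but a time course with S303F can check it.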